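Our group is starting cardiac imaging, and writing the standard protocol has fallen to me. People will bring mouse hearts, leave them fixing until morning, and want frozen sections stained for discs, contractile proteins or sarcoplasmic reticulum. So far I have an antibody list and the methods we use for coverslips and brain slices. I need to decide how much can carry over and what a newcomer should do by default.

I will make 3% glyoxal in plain PBS the default, with acetic acid and ethanol left out. Copying a coverslip or brain glyoxal recipe is tempting, but its acid can reduce cardiac N-cadherin contrast roughly sixfold, leaving it no better than after overnight paraformaldehyde. The strong 9% glyoxal/8% acid version shrinks the muscle too.

My sheet will specify 3 mL of 40% glyoxal plus 37 mL PBS, with pH recorded, refrigerated in darkness for a month at most. Users will perfuse the left ventricle with PBS and then fixative, immerse overnight at 4°C, wash, and cryoprotect overnight in each of 15% and 30% sucrose. Their sections will sit for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 ahead of blocking and staining.

I should admit that the evidence is slim and that not every target benefits. For unfamiliar antibodies, I will treat acid and ethanol as separate variables, include both short and overnight paraformaldehyde, and choose by peak-to-valley ratio and believable localization.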